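Dear colleague,

Three neighbouring markers in a hybrid yeast, all showing one parent's version, look like proof that the other version has been lost. Yet such short runs can be false even at deep coverage, probably because tens of thousands of markers give genotyping errors so many chances.

Or picture a glowing presynaptic spot in a young mouse's brain, sliding along its axon overnight. Someone matching daily photographs records one site destroyed and another built, though neither happened. The mechanisms differ, but in both cases whatever fails to match gets entered as an event.

Now to your project.

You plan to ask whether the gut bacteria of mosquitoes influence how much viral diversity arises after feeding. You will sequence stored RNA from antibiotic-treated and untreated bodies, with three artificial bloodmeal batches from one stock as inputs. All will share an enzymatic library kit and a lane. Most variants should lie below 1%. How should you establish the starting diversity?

You too will be sifting a mass of unchanged material for a few changes, and there even a modest rate of misreading adds substantially to the harvest. Your bases correspond to the yeast markers, and a chemically altered one, like the displaced spot, is something old that looks new. Too many in the input would conceal real diversification in the mosquitoes.

No analogy could tell you which error to expect. Bloodmeal RNA can contain too many rare G>U calls in one batch and not another, probably from oxidation in blood, and even without acoustic shearing. The evidence is still slender. Nor should you borrow the yeast remedy of a higher threshold, which would discard your real variants.

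Instead, match depths and compare all twelve substitution types across the three meals and the co-sequenced bodies, keeping G>U distinct from C>A. Take your baseline from a meal without the excess. If all three have it and the bodies don't, sequence the stock itself.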